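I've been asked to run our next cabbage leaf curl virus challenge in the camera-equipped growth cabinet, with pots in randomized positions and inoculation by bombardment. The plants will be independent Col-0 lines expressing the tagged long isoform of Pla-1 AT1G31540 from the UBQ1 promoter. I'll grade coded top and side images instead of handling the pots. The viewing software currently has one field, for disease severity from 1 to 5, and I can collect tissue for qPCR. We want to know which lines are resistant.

The single field is what I need to change. This construct greatly reduces yellowing and cuts viral DNA roughly tenfold or more through two weeks, but the leaves curl almost as much as those of controls. If either symptom can set the grade, a green, curled plant gets at least a 3, on a screen just as at the bench. I could end up rejecting good lines.

1. I'll set the cabinet to 20°C with 8-hour days and grow about ten plants per line, with infected empty-vector controls and mocks of every line.

2. I'll make one field for yellowing and another for curling. In each, 1 means absent, 2 very mild, 3 established in at least two leaves, 4 more widespread and 5 severe almost throughout.

3. I'll grade images from days 10, 14 and 28. Small curling differences can be gone by two weeks, and protection against yellowing fades by four, occasionally sharply. For each date and symptom, I'll compare lines with controls by Mann–Whitney test.

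4. I'll collect young leaves and apices at days 8 and 14 from extra plants, leaving the imaged ones intact. Using qPCR with a plasmid standard curve, I'll calculate viral copies per picogram of total DNA. Control load divided by line load gives the fold reduction.

5. I'll look at the mocks, since curling there would implicate the transgene. Bombardment already rules out blocked Agrobacterium delivery as the reason for any protection.

6. Before writing off a line, I'll verify its isoform and blot for the tag, because a transcribed construct can yield no detectable protein.

Greener plants with unchanged load would suggest tolerance. Where independent lines have less virus and at least one reduced symptom, I'll list them as resistant, even if their rosettes look worse than Pla-1.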